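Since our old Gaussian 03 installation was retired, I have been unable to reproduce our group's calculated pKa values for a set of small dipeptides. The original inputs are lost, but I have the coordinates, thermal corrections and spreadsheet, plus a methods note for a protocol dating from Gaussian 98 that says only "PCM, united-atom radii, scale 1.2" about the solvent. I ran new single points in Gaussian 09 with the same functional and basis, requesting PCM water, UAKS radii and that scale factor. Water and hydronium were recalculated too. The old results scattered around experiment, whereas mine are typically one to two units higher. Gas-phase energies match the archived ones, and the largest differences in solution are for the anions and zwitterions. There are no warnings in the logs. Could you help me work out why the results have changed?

Most likely "PCM" no longer means the same calculation, even with matching radii and scaling. Your gas-phase agreement leaves three main suspects, and the first fits best.

- The formalism may differ. Gaussian 98 used dielectric PCM (D-PCM) with explicit compensation for charge escaping the cavity, which particularly affects anions and zwitterions. Your group's inputs probably retained that method. Later versions default to IEF-PCM, which handles this charge differently and can put amino acid pKa values too high with your cavity. Dipeptides plausibly behave similarly.
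- The cavity may differ. A Gaussian 98 protocol suggests UAHF radii rather than UAKS, and Gaussian 09 also changed the surface discretization.
- Gaussian 09 omits cavitation, dispersion and repulsion terms by default, whereas your spreadsheet may include them.

Take one dipeptide's charge states, plus water and hydronium. Keeping your functional and basis, run SCRF=(DPCM,Solvent=Water,G03Defaults,Read), with Radii=UAKS, Alpha=1.2, Surface=SES and ICOMP=4 in the additional PCM section. ICOMP=4 requests the compensation, without which D-PCM is unlikely to help, so confirm that it appears in the output. Compare individual solvation energies with the archive, with and without nonelectrostatic terms. If they still disagree, try Radii=UAHF, then IEF-PCM with G03Defaults and each set of radii. Once they match, rerun the whole set with those settings.

Exact reproduction may require a collaborator's older installation. Failing that, recalculate the whole set with one documented model, such as SMD, relative to glycylglycine's experimental pKa values. That removes hydronium and cancels much of the error for the charged groups.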